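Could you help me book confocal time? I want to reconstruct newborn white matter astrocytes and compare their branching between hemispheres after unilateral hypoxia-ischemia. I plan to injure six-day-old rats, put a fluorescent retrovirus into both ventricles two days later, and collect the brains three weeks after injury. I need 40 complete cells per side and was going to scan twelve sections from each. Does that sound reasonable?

Each cell you can trace descends from one that was dividing when the virus reached it, and on your schedule the injured hemisphere ends up with fewer of these labeled descendants. Infected cells might die more often there, or less virus might get in, but the best bet is a shrunken pool of dividing progenitors. Twelve sections could meet your target on one side and leave you short on the other.

Before booking, count labeled cells in matched sections from a few pups, 48 hours after injection and at your endpoint. Include hypoxia-only shams to check your contralateral baseline. Divide the injured count by the contralateral count to get R.

My first move would be to scan about 12/R injured-side sections, using endpoint white matter R. If that were 0.6, you would scan twenty. Then check how many complete astrocytes you get, since their share rises after injury and can offset the lower total. Their relative yield per section is R × (injured astrocyte fraction / contralateral astrocyte fraction). Book for the larger scan, and release the spare hours only if the pilot shows you can reach 40 cells without them.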